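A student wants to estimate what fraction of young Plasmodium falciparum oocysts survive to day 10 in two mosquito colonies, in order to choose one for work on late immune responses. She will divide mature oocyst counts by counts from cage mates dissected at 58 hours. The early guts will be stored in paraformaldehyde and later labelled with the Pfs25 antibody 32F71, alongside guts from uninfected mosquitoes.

Question 1. What threatens her survival estimate?

Her denominator could collapse. This clone apparently misses paraformaldehyde-fixed ookinetes, and fixed oocysts cannot be assumed to stain. Missed parasites inflate apparent survival.

Question 2. Would her controls warn her?

They would not, since uninfected guts are blank whether staining works or fails. She needs infected guts divided between fixed and unfixed staining.

Question 3. How should she obtain the early count?

She should incubate whole, unfixed guts with FITC-32F71 in detergent-free PBS, wash them and promptly count green-rimmed oocysts within containment.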